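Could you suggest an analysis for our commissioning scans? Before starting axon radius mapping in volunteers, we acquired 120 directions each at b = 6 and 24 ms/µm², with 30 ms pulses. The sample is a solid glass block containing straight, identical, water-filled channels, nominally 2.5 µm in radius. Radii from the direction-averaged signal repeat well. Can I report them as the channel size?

Water confined in identical cylinders gives a direction-averaged high-b signal proportional to exp(−κr⁴)/√b, so two shells determine the radius.

In white matter, thick glial processes can add signal and inflate that radius just as repeatably on every scan. There you would also calculate a radius from the second-order harmonics, called the spherical variance, and look for disagreement. Your block holds water only in its channels, and solid glass contributes no signal. With no second compartment to detect, your usual analysis is appropriate.

1. Estimate each shell's spherical mean, SM, with a Rician likelihood and normalize by the unweighted signal.
2. Set D₀ to water's diffusivity at the block's temperature, about 2.0 µm²/ms at 20 °C. Then r²/D₀ is roughly 3 ms, comfortably shorter than your pulses.
3. Calculate κ = 7γ²G²δ/(48D₀) from the gyromagnetic ratio, gradient amplitude and pulse duration.
4. With y = √b·SM, solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Report that as the channel radius, alongside its scan-to-scan spread and the manufacturer's specification.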